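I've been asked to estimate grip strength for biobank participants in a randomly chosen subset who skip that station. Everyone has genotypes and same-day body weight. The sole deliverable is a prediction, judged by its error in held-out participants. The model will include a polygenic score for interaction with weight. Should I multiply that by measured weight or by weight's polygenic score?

Weight is heritable and could depend on strength, so my predictor may contain some of its own target. If strength modifies genetic effects on weight, the measured product will predict strength even with no interaction in the stated direction. To claim a direction, I'd need weight's score and tests both ways.

But I'm only being asked for accurate estimates. Any trace of strength in weight is usable information, equally available in the people who skip the station. Which way it arose can't change the held-out error.

I'll use measured weight in the product, retain the main effects, and report accuracy in people excluded from all fitting.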